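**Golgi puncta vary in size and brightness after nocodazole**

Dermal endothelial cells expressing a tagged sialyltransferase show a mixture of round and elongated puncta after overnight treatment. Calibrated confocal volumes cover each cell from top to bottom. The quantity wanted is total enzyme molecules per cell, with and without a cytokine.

The usual approach is to sum the fluorescence, which becomes flawed if you then divide by punctum count to get content per mini-stack. About half the puncta may be pairs, inflating that figure roughly 1.5-fold. Labs differ on this, so check punctum lengths before reporting any per-stack value.

Here you want a whole-cell total, which is the same however the stacks are grouped. Subtract background, integrate the signal over each cell, convert it to molecules, and compare the conditions as usual. No pairing correction is needed.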